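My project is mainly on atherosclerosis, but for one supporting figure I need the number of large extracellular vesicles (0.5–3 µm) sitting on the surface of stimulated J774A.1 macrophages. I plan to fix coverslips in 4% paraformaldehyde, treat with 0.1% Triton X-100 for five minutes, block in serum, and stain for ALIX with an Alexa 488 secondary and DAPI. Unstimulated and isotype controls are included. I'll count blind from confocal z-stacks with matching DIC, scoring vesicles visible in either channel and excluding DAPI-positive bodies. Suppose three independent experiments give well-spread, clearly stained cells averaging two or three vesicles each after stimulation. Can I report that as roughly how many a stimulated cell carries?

The quantity wanted is the number of vesicles on a stimulated cell, whereas the quantity measured is the number remaining after fixation, detergent and washing. The claim holds only if these are similar.

The counting itself is well protected. Blinding limits scoring bias, the isotype control addresses nonspecific staining, and DAPI excludes apoptotic bodies containing DNA. Objects of 0.5–3 µm are resolvable in confocal stacks, and DIC allows ALIX-poor vesicles to be included. Paraformaldehyde can raise membrane blebs, although the unstimulated cells should reveal any general background of these.

Loss before imaging is harder to dismiss. Paraformaldehyde crosslinks proteins but fixes lipids poorly, and Triton dissolves membranes. A cell survives this because it has a dense, crosslinked interior anchored to the coverslip. A vesicle with sparse contents and a small attachment may collapse or detach, then disappear in the washes. Five minutes in 0.1% Triton is routine for cells, but that gives no assurance for such structures.

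None of the controls would expose this. DIC views the same extracted specimen, so a lost vesicle is absent from both channels. Well-spread, clearly stained cells show that the cells survived, and three experiments would reproduce the same loss. An average of two or three could therefore represent nearly all the vesicles or a small remnant of them. The size of the loss cannot be estimated from these data, but a severalfold undercount is plausible enough to undermine even a rough figure.

The direct test is to image stimulated cells live, using DIC and a membrane dye, and recount the same cells after the full staining procedure. Agreement would validate the existing counts, while a substantial drop would mean using the live counts and keeping ALIX for characterisation.

Until that comparison is made, two or three should not be reported as the number a cell carries, because it describes only the vesicles retained after processing and may be a serious underestimate.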